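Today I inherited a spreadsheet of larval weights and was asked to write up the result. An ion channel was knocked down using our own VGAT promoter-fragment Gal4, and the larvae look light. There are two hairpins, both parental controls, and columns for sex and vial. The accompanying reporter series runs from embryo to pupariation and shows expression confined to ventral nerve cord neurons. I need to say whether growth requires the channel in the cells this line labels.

A knockdown weight reflects every cell the driver reaches, whatever the driver is called. With VGAT in the name, I think first of the brain's insulin-producing cells, because the widely used line labels them and they regulate size. With that stock, I would test Ilp2-Gal4 and protect those cells using Ilp2-LexA and LexAop-Gal80.

Our fragment line, though, stays within the nerve cord throughout the relevant stages. It never drives the hairpin in those brain cells, so I have no reason to build the extra stocks. I can analyse the spreadsheet as it stands.

I'll split the data by sex, take a mean for each vial, and compare each knockdown with both of its parental controls. I'll report the differences with confidence intervals and check that the hairpins agree.

If they do, I'll write that normal larval growth requires the channel in the nerve cord neurons labelled by this line. That answers the question without assuming their transmitter, and the reporter series can go beside the graph.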